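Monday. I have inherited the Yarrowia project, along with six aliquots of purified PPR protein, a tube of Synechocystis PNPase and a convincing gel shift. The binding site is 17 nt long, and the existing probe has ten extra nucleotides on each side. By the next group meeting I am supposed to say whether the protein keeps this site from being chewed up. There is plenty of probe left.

Above all, I need a new RNA that stops 0–1 nt past the complete site, with a 3′ hydroxyl. Reusing the probe is tempting, but its ten downstream nucleotides could let PNPase engage and plough through the bound protein. I would then mistake a real site for a dud. Two upstream nucleotides should do.

I'll put trace labelled RNA with about 1 µg protein in 15 µL on ice for 20 minutes, then give it 0.2 µg PNPase for 30 minutes at 25°C, with 2 mM each of magnesium and phosphate. My measure is the intact band divided by the intact band with protein alone. I shouldn't expect a smaller fragment.

I'll believe even partial survival if it grows with dose, vanishes with BSA instead, and is absent for a matched nonbinding RNA. A blank means a gel shift on the new oligo. Mapping the edge can wait for Dis3 and a tailed substrate.

The tail concern comes from a single protein, and labs disagree, so I'll check by digesting the old probe in neighbouring lanes.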